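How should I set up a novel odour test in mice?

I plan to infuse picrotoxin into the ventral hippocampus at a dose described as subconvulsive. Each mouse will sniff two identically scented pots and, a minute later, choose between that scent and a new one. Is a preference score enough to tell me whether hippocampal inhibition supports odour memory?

Best answer: Not alone. In male Lister hooded rats, "subconvulsive" ventral doses reduce sampling and can cause shakes in most animals, even without aversive stress. Weaker preference could then reflect either side effects or impaired recognition. Mice may behave similarly, but labs' findings vary, so pilot against saline, timing sample sniffing and scoring shakes and convulsions for 30 minutes. If hippocampal dependence matters, add dorsal muscimol, which impairs those rats' object preference even at one minute. Should signs or reduced sniffing appear, try less drug and equalised sampling before claiming memory loss.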